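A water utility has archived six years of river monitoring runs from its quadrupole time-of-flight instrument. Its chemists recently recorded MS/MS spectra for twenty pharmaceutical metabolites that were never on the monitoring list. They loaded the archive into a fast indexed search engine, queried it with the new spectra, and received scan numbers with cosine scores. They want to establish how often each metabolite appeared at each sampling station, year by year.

The calculation follows from how a river spectrum is made. The quadrupole passes everything within its isolation window, so a scan may contain fragments from several substances. For speed, the index holds a simplified version.

For consistently scaled intensities, cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²). Paired peaks supply the numerator, but every peak belongs in the denominator. Deleting an unpaired peak therefore raises the score. If simplification removes only unpaired peaks from the river scan and leaves a fraction f of its squared intensity, then raw cosine = indexed cosine × √f. With f = 0.5, an apparent 0.9 is really about 0.64.

Because f differs between scans, neither spot checks nor one correction factor can repair the counts. Fetch every hit by scan number, setting aside any that are missing. Pair the unfiltered peaks one-to-one within 0.02 Da and recalculate. Start by requiring a cosine above 0.7 and three paired ions.

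Record survival per metabolite, since the loss for this archive is unknown. Only then count samples by station and year, confirming important detections with standards.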